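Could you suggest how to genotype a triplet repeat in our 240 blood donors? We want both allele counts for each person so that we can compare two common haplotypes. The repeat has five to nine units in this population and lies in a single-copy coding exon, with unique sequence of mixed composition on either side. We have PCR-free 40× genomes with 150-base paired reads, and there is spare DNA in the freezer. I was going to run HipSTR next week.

Go ahead with HipSTR on the genomes you have. Short-read sizing becomes unreliable when an allele takes up much of the read and its flanks are repetitive, as with longer normal alleles inside an Alu element. Few reads then cross the repeat with usable anchors, and deep long-read amplicons are needed for everyone. Your longest allele is only 27 bases, and its flanks are unique.

Expected spanning reads per allele are about (C/2) × (R − L − 2F)/R, for depth C, read length R, repeat length L and required flank F. Allowing 15 bases on each side gives 20 × (150 − 27 − 30)/150, or about 12 reads, for your longest allele. Your shortest gets about 14, so both have ample and nearly equal support.

Define the repeat boundaries once, call all donors jointly, and apply the usual filters for quality, depth and stutter. Look over a few alignments as you would for any locus. Then phase the calls with nearby SNPs and compare the haplotypes. The spare DNA can stay in the freezer.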